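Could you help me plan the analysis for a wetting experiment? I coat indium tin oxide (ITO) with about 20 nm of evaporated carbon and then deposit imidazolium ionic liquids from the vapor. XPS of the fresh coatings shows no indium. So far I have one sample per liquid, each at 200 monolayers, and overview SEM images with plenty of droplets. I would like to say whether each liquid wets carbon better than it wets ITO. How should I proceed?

First find out whether those droplets are still on carbon. These liquids can displace or lift a thin evaporated coating, and your XPS describes it only before exposure. Expect openings by roughly 200 monolayers, or by 100 with a short-chain triflate.

1. Prepare 25, 50, 100, 150, and 200 monolayers of each liquid. One monolayer is h = [M/(N_A ρ)]^(1/3), about 0.7–0.8 nm, with M the molar mass, N_A Avogadro's constant, and ρ the density. Dose separate bare ITO pieces alongside, and save undosed pieces of both surfaces.

2. Before measuring anything, examine the gaps between droplets and any pinholes by SEM at 20,000–100,000×. This is the decisive step. Look for ITO grains, carbon that has pulled back, and tiny droplets among much larger ones.

3. Scan suspect patches by AFM for steps near 20 nm. Returning indium in XPS supports damage, but missing indium settles nothing, since liquid can hide it.

4. Reject damaged areas and coating edges, where liquid can creep underneath. Do not use adjacent bare ITO as your control, because its droplets can be enlarged.

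5. Compare the surfaces at one dose that the coating survives. Try 50–100 monolayers and go lower if the images require it. If your present samples have opened, label their angles as apparent values on an altered surface, and calculate no adhesion from them.

6. Read the series as a whole. A short-chain liquid may form a film first and droplets later, so droplets could rest on a wetting layer. Measure roughness too, since coating can increase it.

Including opened areas would probably make carbon look more like ITO and less wettable than it is. The size of that error is unknown, and replicates would all share it. The evidence for damage is mostly qualitative imaging, so set each liquid's limit from your own samples.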